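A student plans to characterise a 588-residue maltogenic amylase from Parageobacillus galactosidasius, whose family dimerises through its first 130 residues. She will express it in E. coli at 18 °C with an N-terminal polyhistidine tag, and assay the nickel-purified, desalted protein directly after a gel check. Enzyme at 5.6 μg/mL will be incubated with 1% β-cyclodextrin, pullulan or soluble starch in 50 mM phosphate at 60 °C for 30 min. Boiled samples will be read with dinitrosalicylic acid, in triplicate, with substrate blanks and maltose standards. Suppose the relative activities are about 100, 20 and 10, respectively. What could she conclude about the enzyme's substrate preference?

The tag deserves a thought because it adjoins the dimerisation domain. In this family, that domain reaches across to narrow the partner's active site, favouring cyclodextrins over bulky polymers. If the tag broke up the dimer, you would expect that preference to weaken or vanish. A short, flexible tag is usually tolerated, though, and a tenfold advantage over starch is what you would expect from a properly assembled enzyme. Any partial disruption would more likely understate the preference than create it.

I would also consider whether 30 minutes gives an initial rate. A 1% β-cyclodextrin solution is about 8.8 mM and can yield roughly 30–35 mM reducing sugar when broken down to maltose and glucose. At an illustrative 50 U/mg, her enzyme would release about 8 mM, so a considerably more active preparation could begin to exhaust it. That would hold back the best substrate and compress the differences, leaving it in first place.

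Finally, dinitrosalicylic acid gives somewhat different colour yields with different sugars, and an opened ring provides linear products for further cleavage. The numbers therefore represent total reducing sugar in maltose equivalents. Colour differences would need to approach fivefold to erase the lead over pullulan, which is implausible for these products, and her blanks cover the reducing ends already present in the polymers.

She can conclude that the enzyme clearly prefers β-cyclodextrin under these conditions, releasing about five times as much reducing sugar as from pullulan and ten times as much as from soluble starch. That is the expected profile of a cyclodextrin-preferring maltogenic amylase. She should report it as relative activity of the tagged enzyme at 1% substrate, pH as used, and 60 °C for 30 minutes, since ratios of catalytic efficiency would require initial rates across substrate concentrations.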